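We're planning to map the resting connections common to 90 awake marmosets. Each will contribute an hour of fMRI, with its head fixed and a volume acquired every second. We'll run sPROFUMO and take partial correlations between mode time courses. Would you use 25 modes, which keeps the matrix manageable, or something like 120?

Most people would worry about having too few time points for the bigger matrix, but 3,600 per animal should serve with regularisation.

I'd think harder about capping how many signals the model may describe. Pin one part of a model wrongly and the rest contorts to suit. In molecular energy fitting, a badly chosen atomic baseline distorts the interactions, and can turn barriers into dips, probably by removing the binding well. Your cap could likewise distort the edges, making marmosets seem less alike than they are.

I favour 120. Large human cohorts give sparser, much more consistent connectivity at 100–150 modes, probably because subcomponents no longer share their network's time course and instead get overlapping modes beside it. That may not transfer to 90 marmosets, so keep 25 as a reference. Count surviving, artefact-free modes for the group and each animal: classic PROFUMO can shrink to roughly 40, and sPROFUMO isn't assured of escaping that. Adopt 120 if the extras hold up, agreement improves, and split halves still identify individuals without the group prior.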